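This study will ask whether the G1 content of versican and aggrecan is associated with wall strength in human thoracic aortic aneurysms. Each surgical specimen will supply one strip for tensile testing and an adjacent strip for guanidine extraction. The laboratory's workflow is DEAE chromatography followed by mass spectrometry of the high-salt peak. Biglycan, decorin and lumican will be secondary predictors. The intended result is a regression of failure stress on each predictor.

The primary predictors will be measured in unfractionated extract. In aneurysmal aorta, G1 peptides from both proteins give less signal in the high-salt peak than in the extract, despite overall proteoglycan enrichment. The gradient separates out versikine, the cleaved G1 fragment of versican, and probably removes cleaved aggrecan G1 as well. If weaker walls had more versican cleavage, a regression using that peak could wrongly link weakness to low G1 content.

1. Each extract will be dialysed into 20 mM HEPES, 150 mM NaCl, pH 7.5. An aliquot will be set aside for G1 before any material reaches the column.

2. The remainder will be fractionated into an early peak at 250–600 mM NaCl and a late peak at 650–900 mM, located by absorbance at 280 nm and a dimethylmethylene blue assay. Both peaks and the flow-through will be kept.

3. The aliquot and late peak will be deglycosylated, then digested overnight at 37 °C with trypsin at 1:10 enzyme to protein.

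4. Peptide intensities will be compared in 50-residue bins. Domain values will accompany whole-protein values, because G3 signal tends to rise with enrichment and totals can obscure the fall in G1. G3 will not be read as a count of intact molecules, and glycosaminoglycan-rich regions will be flagged as poorly covered.

5. Because evidence for the pattern is limited, we will check it in two or three specimens each from the weaker and stronger walls. Equal protein amounts of deglycosylated extract, flow-through and both peaks will be immunoblotted for small G1 bands that are prominent in extract but depleted from the late peak.

6. Failure stress will be regressed on each predictor. The biglycan, decorin and lumican models will use late-peak whole-protein values, which work for these proteins in this tissue. The versican and aggrecan models will use total extractable G1 from the aliquot.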